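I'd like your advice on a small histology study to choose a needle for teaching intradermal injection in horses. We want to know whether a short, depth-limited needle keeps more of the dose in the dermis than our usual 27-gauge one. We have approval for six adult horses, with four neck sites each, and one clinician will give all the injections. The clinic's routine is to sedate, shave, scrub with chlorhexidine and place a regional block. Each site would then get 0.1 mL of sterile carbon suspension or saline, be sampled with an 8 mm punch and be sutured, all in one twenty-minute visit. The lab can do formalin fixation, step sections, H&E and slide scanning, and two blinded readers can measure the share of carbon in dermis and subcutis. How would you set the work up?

Six horses can reveal a large, consistent difference if each receives both needles, and that is probably the only kind of difference that should change your teaching. Carbon suits the job because it stays put through processing. It can resemble melanin, but that lies mainly in the epidermis and follicles, and saline sites will show your readers the background. Shaving and chlorhexidine may irritate the surface, and sedation may cause sweating, but none should appreciably shift injection depth within twenty minutes.

The block concerns me more, because it also puts fluid into the tissue. If infiltrated beneath or beside the sites, it could swell the layers and change their resistance just as you test a needle of fixed depth. A truly remote nerve block would be harmless, but I don't know how close your routine comes.

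The punch, meanwhile, determines how much of the dose gets counted. Carbon in the dermis should remain in a compact bleb, whereas carbon beneath it can spread through loose tissue that stays behind when the core is lifted. A partly failed injection could then score as almost entirely dermal, hiding a real difference between needles. Neither blinding nor step sections can recover that missing tissue, and some sideways loss will remain even with a good core.

I would randomize the four sites on each horse to carbon or saline with each needle. Give the test injections under sedation before placing the block, keeping the anaesthetic several centimetres away and letting it take effect before biopsy. Centre each punch on the injection and cut the core free with scissors at the underlying fascia so that its subcutis stays attached, treating any core without subcutis as unmeasurable. Then process and read the slides as proposed, and base your choice on the six within-horse differences in the dermal share of recovered carbon.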